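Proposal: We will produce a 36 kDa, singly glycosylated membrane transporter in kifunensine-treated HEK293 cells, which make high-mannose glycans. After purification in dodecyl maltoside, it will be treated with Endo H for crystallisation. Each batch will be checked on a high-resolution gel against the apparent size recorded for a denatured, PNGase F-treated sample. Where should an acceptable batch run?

Review: This acceptance test compares a product with a standard made by different chemistry. Their calculated masses are close, but a gel does not weigh molecules. It reports their movement, which also depends on conformation, charge and associated detergent, and so may expose a difference that looks negligible on paper.

Every properly digested transporter molecule will keep one GlcNAc. The standard will have no sugar, and an aspartate where the glycan was attached. If these forms separate, good batches could appear slightly too large and be redigested or discarded.

There is reason to suspect that they will. A membrane protein of roughly 34 kDa can run visibly higher after Endo H than after PNGase F, with only 0.2 kDa between the products. The explanation probably lies partly in those other influences on movement. The evidence is too narrow to promise the same for your transporter, so allow for a band either level with the standard or slightly above it.

Please settle this on the first batch. Run untreated protein, an exhaustive Endo H digest and a PNGase F digest in consecutive lanes, diluting the purified protein until the bands are thin and comparable. A reproducible offset would show that the gel detects a single remaining sugar. Whether or not it appears, judge later batches against the exhaustive Endo H digest on the same gel.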